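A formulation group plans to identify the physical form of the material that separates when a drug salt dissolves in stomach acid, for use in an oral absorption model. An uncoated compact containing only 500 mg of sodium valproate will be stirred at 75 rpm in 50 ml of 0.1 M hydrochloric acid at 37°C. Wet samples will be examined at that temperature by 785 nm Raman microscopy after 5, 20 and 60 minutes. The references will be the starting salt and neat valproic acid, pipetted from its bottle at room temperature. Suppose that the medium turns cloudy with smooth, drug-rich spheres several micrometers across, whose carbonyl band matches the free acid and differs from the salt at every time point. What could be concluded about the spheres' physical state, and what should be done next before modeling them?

What does the carbonyl band tell me? It identifies the free acid, but does not by itself establish physical state. Nor does shape, since droplets, glasses and crystalline aggregates can all be round.

Should free acid separate here? The compact supplies 500 mg ÷ 166 mg/mmol = 3.0 mmol of salt against 50 ml × 0.1 mmol/ml = 5.0 mmol of HCl, enough to protonate essentially all of it. That gives 3.0 mmol × 144 mg/mmol ÷ 50 ml = 8.6 mg/ml, well above the acid's solubility of roughly 1 to 2 mg/ml.

Could the spheres be an amorphous solid, or a metastable liquid waiting to crystallize? The reference answers this. Valproic acid is pipetted from its bottle because it is a liquid at room temperature, and at 37°C it is further above its melting point. Taking up water should not make it freeze or vitrify, so I have no reason to expect a glass or later crystallization.

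Might they instead be residual salt or a solid acid-salt complex? Either could occur briefly at the dissolving surface, but excess HCl disfavors both, and the band matches the free acid throughout. Could an excipient or sample handling have produced a solid? There are no excipients, and the samples are examined wet at 37°C.

Would diffraction or calorimetry change my decision, then? I cannot see how, with no plausible solid left to distinguish.

I would conclude with high confidence that the spheres are liquid droplets of valproic acid, and proceed to modeling without further form identification. I would represent them as an oil in equilibrium with dissolved drug at the acid's 37°C solubility, with no crystallization step, and expect them to redissolve readily on dilution or at intestinal pH.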